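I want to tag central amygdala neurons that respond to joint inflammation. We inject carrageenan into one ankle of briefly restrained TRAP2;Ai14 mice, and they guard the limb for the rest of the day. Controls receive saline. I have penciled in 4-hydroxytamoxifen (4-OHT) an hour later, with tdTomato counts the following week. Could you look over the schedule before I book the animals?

Dosing at peak Fos is customary, but restraint and needle puncture also activate the central amygdala, so you risk permanently tagging those cells. Their response fades while inflammation continues. Pilot carrageenan and saline with 4-OHT at two and five hours, alongside mice given only 4-OHT. Choose the delay at which saline counts approach that baseline and carrageenan counts stay high, even if another labels more cells. Five hours is a reasonable first guess, but it rests on limited evidence from formalin pain, so let your pilot decide.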